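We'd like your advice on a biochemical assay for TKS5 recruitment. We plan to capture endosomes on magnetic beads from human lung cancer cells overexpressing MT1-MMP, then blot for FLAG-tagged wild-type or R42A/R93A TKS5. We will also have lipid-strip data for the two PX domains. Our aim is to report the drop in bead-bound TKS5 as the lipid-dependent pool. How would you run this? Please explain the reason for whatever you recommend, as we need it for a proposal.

Add the two single mutants, because that drop would combine two separate defects. R42A abolishes strip binding but retains MT1-MMP association and most endosomal recruitment. R93A retains most strip binding but abolishes association and recruitment.

The reason is that recruitment requires association with MT1-MMP's cytosolic tail, which R93A breaks, while PI3P also contributes. That much is established in human cancer cells overexpressing MT1-MMP. Whether the proteins touch directly is unknown, so write "associates with" in your proposal. The lipid's share at endogenous MT1-MMP levels is also unsettled.

I would proceed as follows.

1. Compare wild type, R42A, R93A and R42A/R93A on strips and in your endosome preparation. This matters most. Read the strips qualitatively, since bilayers may separate the mutants less cleanly.
2. Test all four for co-immunoprecipitation with MT1-MMP, using both full-length proteins and isolated domains. Look for loss of one activity with retention of the other.
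3. Confirm comparable TKS5 and MT1-MMP expression in the inputs, and compare equal amounts of recovered endosomes. The recruitment pattern is known from intact cells, so check that your isolation preserves it by measuring intensity in segmented endosomes in parallel images.
4. Treat cells expressing wild type with 6 µM SAR405 or vehicle for 15 minutes to test PI3P without mutating anything. Expect less endosomal recruitment. In the images, TKS5 at invadopodia will persist because it depends on PI(3,4)P2, giving you an internal control.
5. Compare full-length and tail-deleted MT1-MMP in cells lacking the endogenous protein. If endogenous MT1-MMP remains, a complete tail requirement will look minor.

If the single mutants, inhibitor and tail deletion agree, report that both inputs contribute. If you can run only your original pair, describe the drop as the pool needing an intact PX domain and leave the lipid contribution unresolved.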